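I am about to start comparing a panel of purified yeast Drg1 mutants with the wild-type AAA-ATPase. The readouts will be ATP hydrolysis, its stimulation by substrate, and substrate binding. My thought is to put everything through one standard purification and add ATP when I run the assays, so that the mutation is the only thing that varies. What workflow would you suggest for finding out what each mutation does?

Purify the whole panel, wild type included, both without nucleotide and with 1 mM ADP present at every stage. Uniform handling falls short because Drg1 variants do not all respond to it alike. ADP during purification changes their phenotypes even with ATP in the assay: missing substrate binding and stimulation can reappear, and a hidden rise in basal activity can emerge. It also reduces the wild-type binding signal, so pair each mutant with wild type from the same condition.

For both sets, collect basal and substrate-stimulated rates from two or more biological replicates, assayed in triplicate. Then measure association and dissociation, for example by surface plasmon resonance with 1 mM ATP during preincubation and in the running buffer. This tells you whether an unstimulated mutant misses its substrate or holds on to it.

Resist cutting the second set down to one representative, because a defect that persists in that mutant says nothing about the others. Budget for twice the purifications, including the mutants that look normal, and state the preparation alongside each result.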